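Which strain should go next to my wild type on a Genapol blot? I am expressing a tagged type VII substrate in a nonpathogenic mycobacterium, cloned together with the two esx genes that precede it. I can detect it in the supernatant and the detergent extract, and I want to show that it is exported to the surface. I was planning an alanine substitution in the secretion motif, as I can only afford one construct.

You could end up calling a real band background, since motif mutants can lose secretion into the supernatant yet extract just like wild type. Spend your construct on dropping the two esx genes, retaining the promoter and the entire tagged substrate gene with its ribosome-binding site. That can empty both fractions without stopping production. It isn't established for substrates generally, so run cells, supernatant, extract and pellet from both strains, with markers for lysis and native surface proteins. Trust it once cells are clearly positive and both extract and supernatant are negative.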